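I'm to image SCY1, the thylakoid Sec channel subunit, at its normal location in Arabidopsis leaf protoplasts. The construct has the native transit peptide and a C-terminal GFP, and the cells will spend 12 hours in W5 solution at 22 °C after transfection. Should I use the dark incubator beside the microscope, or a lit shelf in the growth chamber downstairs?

This protein has further to travel once it is inside the organelle, and all I have secured is its address. Transport also depends on the cargo and the cell's condition, so a correctly addressed molecule can pile up partway. I remember an NADPH sensor that stays in the cytosol despite a good mitochondrial targeting peptide, unless the linker between its halves is shortened. Nobody knows why.

My vulnerable stretch is from stroma to thylakoid. A hold-up there would have me presenting a waiting place as the protein's home.

For SCY1, that is what darkness does. Import continues, but thylakoid delivery needs light, probably because insertion requires a stronger proton motive force. So I'll take the lit shelf, at the plants' growth intensity, and raise the donors on a reversed cycle of 12 hours light and 12 dark so that incubation falls in their day. Half the cells can go in the dark incubator to show import alone. With stromal and inner envelope markers as references, I expect a chlorophyll correlation near zero there and around 0.7 in light. The figure will come from the lit plate.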